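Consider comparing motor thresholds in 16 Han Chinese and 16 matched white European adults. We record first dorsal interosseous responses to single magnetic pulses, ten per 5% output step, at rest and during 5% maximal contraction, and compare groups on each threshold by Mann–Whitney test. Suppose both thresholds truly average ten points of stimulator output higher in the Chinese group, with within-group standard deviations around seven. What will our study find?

Think about what the corticospinal neurons experience during your session. They receive a brief induced current, recover for a few seconds, and receive another, with the intensity changing every ten pulses. Could that history alter the threshold you are measuring? Sustained stimulation near one pulse per second can depress excitability, but single pulses roughly five or more seconds apart cause little cumulative change. To erase your effect, the drift would have to approach ten output points and act mainly in one group, which is implausible with a shared protocol.

The motor neurons also have to be in the intended state when each pulse arrives. Slight tension at rest brings them closer to firing, and a maximal contraction used for calibration briefly changes their excitability. A short recovery and a quiet baseline on the recording deal with both. Holding 5% of maximum causes little fatigue over these short blocks, so the active threshold should still reflect a lightly facilitated pathway.

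Your 5% steps might look coarse, but rounding to that grid adds a standard deviation of only about 1.4 points, raising the spread from 7 to roughly 7.1. Any upward rounding affects both groups alike. It also creates tied ranks, which a tie-corrected Mann–Whitney test handles with little loss. You are left with a difference of about 1.4 standard deviations.

You will most likely find significantly higher resting and active thresholds in the Chinese group. With 16 per group, power is roughly 95% for each comparison at a two-sided 0.05 level. Expect observed differences near ten points, with 95% confidence limits roughly five points either side, and active thresholds below resting ones in both groups. That establishes a difference in the stimulator output required, which could reflect skull shape or coil-to-cortex distance as well as neuronal excitability.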